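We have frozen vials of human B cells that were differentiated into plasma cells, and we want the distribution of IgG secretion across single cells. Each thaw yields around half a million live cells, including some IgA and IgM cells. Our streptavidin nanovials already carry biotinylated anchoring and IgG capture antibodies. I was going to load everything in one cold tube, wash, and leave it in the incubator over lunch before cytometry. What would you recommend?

The most useful change is to mop up free IgG during loading. A cold tube still contains antibody escaping from concentrated plasma cells, and any nanovial that catches it will look positive regardless of its occupant.

Clear dead cells on a density gradient, wash, and chill. For every 250,000 cells in 50 µL, add about 1.4 µg of anti-IgG in 5 µL, giving 25 µg/mL. Use an unconjugated reagent, as a biotinylated one could attach to the streptavidin. Only now combine the cells with nanovials, at about 1.4 nanovials per cell. Add 1 mL of cold, biotin-free medium and rest the tube on ice for an hour.

Strain and rinse twice while still cold, so that no blocker remains to compete once secretion resumes. Replace the lunchtime incubation with 30 minutes of rotation at 37 °C. Extra time pushes moderate and strong secretors toward the same ceiling.

The benefit in thawed cells is not well established, so split your first vial into blocked and unblocked halves. Look for less IgG on nanovials holding IgA or IgM cells, with the bright population intact.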